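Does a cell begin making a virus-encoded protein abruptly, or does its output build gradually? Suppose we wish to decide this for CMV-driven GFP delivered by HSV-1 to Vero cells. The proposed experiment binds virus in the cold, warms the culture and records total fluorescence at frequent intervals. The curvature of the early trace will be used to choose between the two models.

Begin with one cell whose signal starts at time T. Under the abrupt model, its fluorescence is zero before T and k(t − T) afterward, where k is a constant production rate.

Now add N such cells. Each contributes k to the total slope once it has started. If F(t) is the fraction started by time t, the total signal B obeys

dB/dt = NkF(t).

The slope therefore climbs gradually whenever F does, even though every cell switches abruptly. Curvature can be assigned to individual cells only if F rises much faster than the buildup of interest, or is measured and accounted for.

Next write T = E + D, where E is entry time and D is the subsequent delay. Cold binding aligns E but leaves D free to vary. At 37°C, F takes roughly an hour to go from one quarter to three quarters, and over three hours to complete its rise. Aligning genome release at the nucleus also leaves substantial spread. Variable nuclear events could explain this, as could late detection of cells with fewer genomes.

It follows that we should narrow F and then measure what remains. The conditions for narrowing it come from observation rather than algebra.

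1. Bind virus at a multiplicity of 20 for one hour at 4°C. Relative to 5, this dose shortens the first half of F's rise at 37°C but barely alters its interquartile width.
2. Raise the temperature promptly to 39°C and keep it constant. This is the principal gain, steepening F around an almost unchanged median.
3. Omit serum starvation, which yields no measurable further tightening here, and record mocks at 39°C at identical times.
4. Image replicate wells every ten minutes to obtain F.
5. Compare the bulk slope with F, and inspect individual traces aligned at onset for any further acceleration.

The tightening is known for this heat-responsive promoter in Vero cells at this dose, and the equations do not extend it to native genes or guarantee a resolvable bulk curve. Use 39°C and a multiplicity of 20, and if F remains as broad as the proposed buildup, choose between the models using the individual traces.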